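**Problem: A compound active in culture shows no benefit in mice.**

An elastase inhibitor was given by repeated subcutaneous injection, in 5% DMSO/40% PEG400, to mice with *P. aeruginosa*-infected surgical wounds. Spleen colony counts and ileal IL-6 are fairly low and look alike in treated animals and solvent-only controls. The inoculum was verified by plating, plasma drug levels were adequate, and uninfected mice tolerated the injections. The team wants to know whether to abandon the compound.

Two similarly mild groups can arise when the solvent treats both. PEG400 inhibits *P. aeruginosa* at ordinary formulation strengths, DMSO slows its growth, and both dampen inflammation. Distant injection does not guarantee inactivity. A matched control cannot recover the masked benefit, and tolerability in uninfected mice cannot reveal it.

Reformulate before abandoning the compound.

1. Dissolve hydroxypropyl-β-cyclodextrin in sterile water at 10–20% w/v. Add dry compound to a concentration in mg/mL equal to mg/kg divided by mL/kg, and sonicate.
2. Check pH and tonicity, sterile-filter once clear, and assay content and stability.
3. Compare growth curves in each excipient, complete vehicle and medium alone, keeping nutrients equal. Look for slowing too.
4. Most importantly, pilot the vehicle against equal-volume saline in infected mice, with your route, schedule and readouts. Accept only shifts that are small relative to the expected drug effect.
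5. Repeat the experiment with both controls.

Animal evidence for this interference comes from one intensively dosed model. Adding the old solvent to your pilot will show whether it applies here.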